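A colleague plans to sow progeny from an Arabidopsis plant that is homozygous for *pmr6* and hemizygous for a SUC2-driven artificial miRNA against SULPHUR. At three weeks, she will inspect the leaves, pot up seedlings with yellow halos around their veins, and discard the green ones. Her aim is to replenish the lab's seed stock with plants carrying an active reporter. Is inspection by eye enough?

It is enough for this purpose. Halos become misleading when someone takes their presence to mean that RNA moves normally between leaf cells. In *pmr6*, they remain clear, although reduced, despite a real transport defect, which is why a leaf movement screen should use an epidermal ATML1 reporter.

She is only identifying plants with a working transgene, and will draw no conclusion about how far its product travels. A halo shows that the reporter is present and expressed. Its persistence in *pmr6* actually helps her, because carriers stay recognisable.

She should grow a few non-transgenic *pmr6* seedlings alongside as a colour reference, accept narrow halos as positive, and harvest each selected plant separately. With a single active locus, about three-quarters of the seedlings should show halos, and about a third of those should be homozygous. Sowing a sample from each harvest will reveal the families in which every seedling bleaches. She should go ahead as planned and store seed from those families.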